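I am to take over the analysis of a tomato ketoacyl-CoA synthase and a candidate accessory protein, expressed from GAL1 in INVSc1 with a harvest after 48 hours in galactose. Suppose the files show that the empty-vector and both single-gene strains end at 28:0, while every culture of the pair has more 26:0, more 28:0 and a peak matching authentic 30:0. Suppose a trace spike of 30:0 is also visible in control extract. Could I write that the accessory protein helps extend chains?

The 30:0 peak belongs to the pair alone, and the spike shows that I would have seen it in the controls. GAL1 misleads when a lack of longer products is taken as inability, as with maize ZmKCS6 and GL2, which stop at 28:0 on this protocol but reach 30:0 with GPD, glucose and 72 hours. Here I would already have the longer product, so rebuilding the strains is unnecessary. On those data, I'll keep GAL1 and the 48 hour harvest, and write that the protein helps this synthase extend chains in yeast.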